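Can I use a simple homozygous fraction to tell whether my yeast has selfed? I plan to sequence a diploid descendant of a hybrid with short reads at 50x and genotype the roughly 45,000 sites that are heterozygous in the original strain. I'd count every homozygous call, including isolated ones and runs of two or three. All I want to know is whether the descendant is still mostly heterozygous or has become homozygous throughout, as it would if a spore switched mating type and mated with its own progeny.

Yes. Tiny runs matter when each is counted as a separate loss-of-heterozygosity event, since in hybrid yeast those under ten SNPs sometimes hold calls that spore genotypes dispute. Your answer rests on about 45,000 markers together, and scattered short runs cannot make a mostly heterozygous genome look homozygous throughout. Divide the homozygous calls by all successfully genotyped markers. The selfing you describe gives a value near one on every chromosome, whereas a mostly heterozygous descendant falls far below that. Keep all the calls and compute the fraction without a tract filter.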